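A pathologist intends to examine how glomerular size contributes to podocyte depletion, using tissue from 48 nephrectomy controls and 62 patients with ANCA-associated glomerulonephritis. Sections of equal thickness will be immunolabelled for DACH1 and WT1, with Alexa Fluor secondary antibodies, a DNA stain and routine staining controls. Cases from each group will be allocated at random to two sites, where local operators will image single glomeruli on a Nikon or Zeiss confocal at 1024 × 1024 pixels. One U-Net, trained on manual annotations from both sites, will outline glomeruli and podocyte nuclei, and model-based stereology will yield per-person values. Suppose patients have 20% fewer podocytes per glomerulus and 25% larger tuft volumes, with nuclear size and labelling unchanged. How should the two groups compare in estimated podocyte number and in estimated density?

Let's write density as podocyte number divided by tuft volume. If controls are 1 on both, patients have 0.80 of the podocytes in 1.25 of the volume, giving 0.64 of the density. Now we ask whether the measurement would distort that.

Two microscopes and different operators could produce different brightness and noise, so one site might miss more faint nuclei. To bias our comparison, though, that error has to fall unevenly on patients and controls. Both groups are randomised across sites, the network is trained on both, and labelling is unchanged. Even if one site missed 10% more nuclei and the groups' allocations differed by ten percentage points, we would shift the ratio by only about 1%. That is tiny beside the expected difference. Each image's physical pixel size must be used, as usual, since 1024 × 1024 alone doesn't set the scale.

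We might also worry that we see nuclear profiles in single sections, where larger nuclei are more likely to appear. Model-based stereology corrects for this, and with equal section thickness and unchanged nuclear size, any residual error should be similar in both groups. Likewise, estimating tuft volume from profile areas assumes a shape, but a shared shape error cancels in the ratio. A 25% larger volume gives about 16% more profile area, so we expect roughly 0.64 × 1.16, or 0.74, as many nuclei per profile. Scaling density by estimated volume brings us back to 0.64 × 1.25, or 0.80, per whole glomerulus.

We should therefore find about 20% fewer podocytes per glomerulus and about 36% lower podocyte density in patients. The density deficit is larger because the remaining cells are spread through a bigger tuft, so reporting number, volume and density together will show the contribution of glomerular size.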